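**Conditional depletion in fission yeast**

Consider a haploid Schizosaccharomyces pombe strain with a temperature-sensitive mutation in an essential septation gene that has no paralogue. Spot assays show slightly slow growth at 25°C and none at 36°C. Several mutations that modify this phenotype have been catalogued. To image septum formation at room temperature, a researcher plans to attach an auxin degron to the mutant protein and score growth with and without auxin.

A degron can kill such a strain before induction by further weakening its only source of activity. In budding yeast dbf2-2 dbf20Δ, one or three C-terminal miniAID repeats are lethal uninduced, so shortening is no remedy. Introducing the downstream bypass CDC14-TAB6-1 first keeps the three-repeat strain alive, while galactose plus auxin still stops proliferation.

Your allele is untested, so choose a known downstream suppressor that does not mask your readout. Tag a diploid heterozygous for it and dissect tetrads. If tagged spores need it, keep it in every strain and confirm that induction still blocks growth.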